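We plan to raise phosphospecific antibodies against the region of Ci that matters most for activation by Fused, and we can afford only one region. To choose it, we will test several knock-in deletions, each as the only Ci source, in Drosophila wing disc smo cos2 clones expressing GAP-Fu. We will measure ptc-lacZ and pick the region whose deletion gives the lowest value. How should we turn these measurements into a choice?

Start from what each value contains. Normalized to control anterior-posterior borders from the same experiment, it is A = B + R, where B is that allele's activity in cos2 clones without GAP-Fu and R is the change. Deletions can alter B, so measure it for every allele, including wild type, and calculate R = A − B.

R describes only cells lacking Cos2. There, GAP-Fu can raise wild-type Ci while leaving variants missing Fu sites unchanged or lower, for reasons still unknown. Even a deletion that responds strongly with Cos2 present can fall. Ranking by A or R could therefore nominate a region that Fu normally manages without.

Two more measurements follow. Test each allele in smo clones expressing GAP-Fu, which keep Cos2. Then calculate D = normal border activity − fu^(mH63) border activity, the part requiring Fu kinase. Keep both, since borders can hide partial defects, and stain full-length Ci to check abundance.

A deletion can also relieve inhibition while removing activating sites. Choose the region whose defect persists with Cos2 present, and confirm it with point mutants before ordering antibodies.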